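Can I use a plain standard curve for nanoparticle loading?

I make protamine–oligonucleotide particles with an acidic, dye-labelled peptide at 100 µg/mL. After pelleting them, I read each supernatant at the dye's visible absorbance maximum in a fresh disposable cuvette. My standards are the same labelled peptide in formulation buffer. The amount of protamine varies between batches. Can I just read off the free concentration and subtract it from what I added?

Your readings arise from light absorbed by the labelled peptide that stayed in solution when the particles came down. Within the linear range, absorbance is proportional to that concentration, and the peptide missing from the liquid is counted as loaded.

There is a known complication when such supernatants are measured by reversed-phase HPLC. An acidic peptide can partly remain in the instrument and elute with a later injection, mostly when protamine is lacking. Pure standards then behave differently from samples. In that setting, one adds the same protamine concentration to standards and separated supernatants, starting at 75 µg/mL, and checks blanks for carry-over.

You, however, read each solution in its own new cuvette. There is no injector or column to hold peptide back and pass it to the next sample, so that reason for adding protamine does not apply. Go ahead with your ordinary curve.

1. Pellet the particles thoroughly and take off the supernatant without disturbing them. Stray particles scatter light and raise the reading.
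2. Prepare at least four concentrations of labelled peptide in formulation buffer, in independent duplicates, covering your samples' range.
3. Zero the spectrophotometer on buffer, then read standards and samples at the same wavelength and path length.
4. Fit absorbance against concentration. Dilute and reread anything above the linear range.
5. Calculate free peptide as (absorbance − intercept)/slope, multiplied by any dilution factor.
6. Report loading (%) as 100 × (1 − free/applied). For example, 40 µg/mL free out of your 100 µg/mL would mean 60% loading.

Include the normal controls for a depletion assay. Supernatant from peptide-free particles shows the background, and adding known peptide to it confirms the dye's response in that liquid. Peptide alone, taken through the spin, shows whether any is lost without particles. Then give the mean and spread across independently made batches.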